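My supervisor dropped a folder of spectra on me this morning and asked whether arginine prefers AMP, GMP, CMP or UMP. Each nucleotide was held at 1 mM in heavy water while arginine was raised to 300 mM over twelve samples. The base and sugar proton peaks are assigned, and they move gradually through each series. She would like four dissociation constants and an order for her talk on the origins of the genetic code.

The natural first try is to fit one base proton per nucleotide and sort the answers. But purines and pyrimidines have no equivalent probe, so my pick could set the order. A plain average is risky too, since tiny or almost linear shifts can produce wild constants.

So I will fit every resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), with L as arginine, purely for diagnosis. A nucleotide giving only straight lines stays unranked. Where the large, saturating curves agree, I will refit that nucleotide's protons together with one Kd, rank on it, and display the individual values around it.

Where those strong curves differ beyond their bootstrap uncertainty, I will examine reference drift, pH and metals, especially for protons near the phosphate. If they still differ, I will list their apparent constants separately.

Then I will drop each proton in turn and sort again. Only preferences that survive go on her slide as findings. The others get marked as depending on a named proton. Pooling has not been validated for amino acids binding nucleotides, so any preference central to her argument needs another technique behind it.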